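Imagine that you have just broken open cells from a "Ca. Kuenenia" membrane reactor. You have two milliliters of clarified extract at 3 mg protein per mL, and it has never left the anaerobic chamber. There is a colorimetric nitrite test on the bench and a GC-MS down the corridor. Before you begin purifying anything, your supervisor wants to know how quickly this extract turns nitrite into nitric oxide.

Most of us would put the vials on a shaker to drive off an inhibitory gas, but shaking has been seen to lower the activity of these extracts. The evidence is slim, and neither the size of the loss nor its cause is established.

What does help is a big headspace, probably because NO escapes into it. From liquid a millimeter deep, diffusion should manage that within minutes, and your reaction takes hours. So give the gas room and leave the vials still. If you want to shake, first run replicates both ways, each with enzyme-free blanks, and show that you gain something.

Now for the recipe. Make anoxic 200 mM phosphate, pH 6.2, with 1 mm-deep filling in mind: you need just 0.3 mL per 20 mL vial. Include 1 mM ascorbate and 0.2 mM phenazine ethosulfate. Don't go more acidic or above 2 mM ascorbate, or nitrite may be reduced chemically. Dilute your extract a hundredfold into this, giving 30 µg/mL. Start with 0.5 mM nitrite, seal, and stand the vials in the dark at 30 °C.

Sample across two to four hours, adjusting protein or time until the decline is clear and straight. Subtract the blank, then divide the rate in µM/s by 0.03 mg/mL. That gives nkat/mg, and about 0.7 is your benchmark. Leaving out extract, ascorbate or mediator should give you almost nothing.

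Next, take a run with ¹⁵N-nitrite under helium to the GC-MS. Some NO gets reduced further, so the moles of nitrite lost should match NO + 2 × N₂O + 2 × N₂, counting dissolved gas by Henry's law. Ammonium formation should be negligible.

When you do purify, add fractions at one-sixth of the reaction volume and compare their summed activity with what you loaded. Remember that artificial donors identify only candidates for the physiological enzyme.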